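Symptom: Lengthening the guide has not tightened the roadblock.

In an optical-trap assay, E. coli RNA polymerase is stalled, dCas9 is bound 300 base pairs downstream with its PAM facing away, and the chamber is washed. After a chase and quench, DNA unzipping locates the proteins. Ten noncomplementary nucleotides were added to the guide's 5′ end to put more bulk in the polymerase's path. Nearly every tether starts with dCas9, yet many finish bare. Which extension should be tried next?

Replace the ten nucleotides with an inverted repeat of six or seven that can pair with the displaced DNA strand. An extension helps by bridging the bubble, and bulk alone works against you. The advancing polymerase rezips the DNA and peels away the guide's 5′ end, and a loose tail probably helps that peeling begin, however complete the initial binding.

Test the new guide beside the unmodified one and your present one, holding chase time and GreB fixed. Expect roughly one collision in ten to read through with the bridge, four in ten with no extension, and more with the loose tail. That last effect is thinly documented, so estimate it in a pilot. Resolving 40% from 60% needs about 100 collisions per guide, and 40% from 50% about 390, spread across chambers.

Bare tethers do not all represent collisions, so correct for initially missing proteins and spontaneous loss. Confirm bridging by checking that the PAM-distal dip in unzipping force disappears from most traces, and look for the same ranking in bulk run-off.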